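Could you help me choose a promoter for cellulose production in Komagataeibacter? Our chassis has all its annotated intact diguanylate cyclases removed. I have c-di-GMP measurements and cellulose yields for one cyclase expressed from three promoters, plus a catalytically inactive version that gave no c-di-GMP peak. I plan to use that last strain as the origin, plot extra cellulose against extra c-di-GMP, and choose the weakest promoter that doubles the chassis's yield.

Your doubling target depends on a strain you have not measured: the chassis carrying empty vector. Inactive cyclase can suppress c-di-GMP from around wild-type levels to below detection, and it may affect cellulose too. Using it as the origin could credit a promoter with output the chassis already had.

1. Grow the empty-vector chassis, empty-vector wild type and all four constructs with identical selection and induction. Sample at the same growth phase.
2. For both c-di-GMP and cellulose, calculate gain as construct minus empty-vector chassis. Treat missing peaks as upper bounds.
3. Choose the weakest promoter giving at least twice the empty-vector chassis's yield. Compare it with inactive enzyme under that same promoter to test whether the benefit requires catalysis.

Should the chassis retain c-di-GMP, look for cyclase pseudogenes with a complete catalytic domain downstream of a stop or frameshift. They can remain productive, which you can test by deleting them and comparing with the parent.

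These effects have not appeared consistently across labs. Your empty-vector cultures will show whether the origin needs moving.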